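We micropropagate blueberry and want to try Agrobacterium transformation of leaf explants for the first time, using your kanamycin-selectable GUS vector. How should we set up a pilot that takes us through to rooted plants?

Start with your best-regenerating cultivar and establish its kanamycin tolerance first, because blueberry is very sensitive. Allow eight to twelve months.

1. Test young leaves on WPM with 1 mg/L TDZ and 0.5 mg/L NAA, or 4 mg/L zeatin, since cultivars differ. Compare 0, 5, 10, 20 and 40 mg/L kanamycin, and choose the lowest dose that stops shoots.
2. Inoculate about 300 cut leaves for ten minutes with EHA105 carrying the vector, at OD600 0.5 with 100 µM acetosyringone. Keep uninoculated controls with and without kanamycin.
3. Blot and co-cultivate for four to six days in darkness at 22 to 25°C.
4. Wash and transfer to selection, often around 10 mg/L kanamycin, with 250 mg/L timentin or cefotaxime. Keep dark for two weeks, and subculture every three.
5. Stain 20 explants after a week to check delivery. Confirm that the vector's GUS contains an intron, or bacteria can stain too.
6. Multiply one shoot per explant on your usual medium with both antibiotics. Confirm by GUS staining and PCR, including a vir gene to detect lingering bacteria.
7. Dip shoots in 1,000 mg/L IBA and root in covered acidic peat for six to eight weeks, keeping backups in culture.

If early staining is poor, try younger leaves or another cultivar. Good staining without shoots calls first for gentler or delayed selection. If GUS-positive callus still makes no shoots, it may need different hormones from uninfected leaves. Check by comparing auxin types and closely spaced doses on inoculated leaves under selection, keeping each medium through shoot formation.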